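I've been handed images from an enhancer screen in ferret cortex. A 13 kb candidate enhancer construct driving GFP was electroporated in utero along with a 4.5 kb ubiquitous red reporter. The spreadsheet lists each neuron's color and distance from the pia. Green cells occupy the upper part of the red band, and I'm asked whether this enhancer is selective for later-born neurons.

I could get this pattern from length alone. Dilution would put the big construct deep, but in mice big plasmids favor later-born, superficial neurons. Small ones apparently travel farther from the ventricle and also catch older cells that settle lower. That is thin evidence for ferrets, so I'll test it. I'll request a 13 kb red reporter, check both preparations uncut for similar supercoiling, and repeat at equal molarity. Then I'll compare depths within each brain and swap colors. I'll credit the enhancer only if the offset survives.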